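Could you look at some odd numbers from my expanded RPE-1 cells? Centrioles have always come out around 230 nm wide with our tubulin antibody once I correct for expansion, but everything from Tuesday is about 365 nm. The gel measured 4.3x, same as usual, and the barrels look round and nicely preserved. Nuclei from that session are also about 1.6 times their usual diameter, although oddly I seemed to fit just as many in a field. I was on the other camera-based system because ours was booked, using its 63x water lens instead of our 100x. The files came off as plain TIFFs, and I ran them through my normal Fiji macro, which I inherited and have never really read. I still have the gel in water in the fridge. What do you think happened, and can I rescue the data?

This is almost certainly a pixel calibration error, and the data should be fully recoverable. Centrioles and nuclei both grew by the same factor while the gel measured normally, which points to the scale. Your macro probably applies your usual microscope's pixel size to every image, and plain TIFFs often carry no calibration to contradict it.

Don't just correct by the objective ratio, though, even if 100/63 is temptingly close to 1.6. With the same camera, a 63x image analysed as 100x would make things look smaller, giving centrioles of about 145 nm. Your numbers imply that Tuesday's pixels covered about 1.6 times less specimen than the macro assumes, so the camera, binning or intermediate magnification must differ too. For example, 16 µm camera pixels at 100x give 160 nm, whereas 6.5 µm pixels at 63x give 103 nm. A sensor with more pixels could also explain why you still fitted as many nuclei in a field.

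Open the macro in a text editor and look for "Set Scale", "setVoxelSize", "Properties" or an unexplained multiplier. Then image a stage micrometer on the other system with Tuesday's objective, binning and magnification changer setting. The pixel size should equal the camera pixel size times binning, divided by total magnification. If the macro's value is about 1.6 times that, you have your answer. If not, check for a resizing step or a wrong expansion factor in the macro.

Rerun the original TIFFs with the measured value, checking the z step and any thresholds or smoothing defined in pixels. Have the macro ask for pixel size and expansion factor in future, and write both into its results.

If Tuesday's settings can't be reconstructed, remeasure the gel and image it on your usual system, ideally finding some of the same nuclei to calibrate the old files. Do that soon, keeping it dark meanwhile, as signal fades in water. The 63x will resolve slightly less than a high-NA 100x, so compare widths peak to peak.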